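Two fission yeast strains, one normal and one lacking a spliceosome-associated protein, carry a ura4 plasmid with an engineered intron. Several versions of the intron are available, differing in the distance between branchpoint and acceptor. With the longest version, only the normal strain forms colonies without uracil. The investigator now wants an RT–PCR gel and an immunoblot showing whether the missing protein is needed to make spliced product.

Colonies and bands both arise from spliced message, but they appear at different thresholds. Let wild-type output be W and mutant output be fW, where f is below 1. Let growth require output G and a clear band require D, with D typically greater than G.

Plates separate the strains when fW < G ≤ W. Rearranging gives G ≤ W < G/f.

A useful gel or blot requires W well above D. If D exceeds G/f, no reporter meets both conditions, and reusing the plate construct leaves both lanes nearly empty.

Raising W above D then also raises fW above G, so both strains grow with the construct that suits the blot. Raising it too far can fail as well, since f may approach 1 for an easily spliced intron.

These quantities are unknown beforehand, so test every spacing in both strains with every assay. Choose a weak version for plates. For bands, choose an intermediate version with clear wild-type product and reduced mutant product. One construct suffices if the plate reporter already gives a clear wild-type signal.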